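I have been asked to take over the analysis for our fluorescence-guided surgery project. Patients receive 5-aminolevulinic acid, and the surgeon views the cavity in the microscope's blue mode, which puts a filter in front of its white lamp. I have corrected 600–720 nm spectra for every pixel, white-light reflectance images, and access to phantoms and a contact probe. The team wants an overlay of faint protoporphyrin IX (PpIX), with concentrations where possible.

My instinct is to force the background downward, as autofluorescence falls here. But lamp light leaks through the filter and reflects off tissue. It rises with wavelength, can outweigh autofluorescence, and survives dark and spectral-response corrections. **I must allow either slope at every pixel.** Otherwise leakage enters the residuals and amplitudes, widening uncertainties and probably understating weak PpIX.

1. I will fit F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are photoproduct spectra. I will keep a and cₖ nonnegative and leave b₀ and b₁ free.

2. I will inspect residuals from PpIX-free phantoms, normal tissue and glare. A line is not proven optimal, but only systematic structure would justify adding curvature or a measured leakage spectrum. Since the underestimation is inferred, I will size it by adding known PpIX signals to blanks and refitting both ways.

3. I will compute the covariance s²(AᵀA)⁻¹ from the residual variance s² and design matrix A. The 99.99% half-width h is about 3.9 standard errors of a when there are many bands. Opacity will be max(0, 1 − h/a), or zero when a is zero. A fixed concentration cutoff won't do, because blood can shift the detection limit more than tenfold.

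4. For concentrations, I will divide fluorescence by Rx·Rm^p, using calibrated reflectances at 465–485 nm (Rx) and 625–645 nm (Rm). I can start with p = −0.7 and a correction factor limited to 0.2–10, but my final exponent, limits and scale must come from phantoms spanning realistic absorption and scattering. Below about 1% blood, I won't trust this correction.

5. I will validate against the probe and against dilutions with matched blanks, requiring a contrast-to-noise ratio above three.

The supporting evidence is thin, and diagnostic accuracy would need separate testing against histology.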